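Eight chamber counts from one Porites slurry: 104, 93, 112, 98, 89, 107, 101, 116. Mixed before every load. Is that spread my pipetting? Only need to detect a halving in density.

No, that spread is what random counting alone produces, and your pipetting looks fine. Your mean is 102.5 with a standard deviation of 9.2. Cells land in the chamber by chance, so even perfect technique gives a standard deviation near the square root of the count, about 10 here. A halving would put you near 51, far outside that scatter.

For the real samples, I'd do the following.

1. Count two separate loads per slurry, aiming for at least 200 cells in total. That gives about 7% counting error, which is ample for a twofold difference. For thin samples, count more squares and record how many.
2. Keep mixing before every load, because symbionts settle quickly. If two counts near 100 differ by more than about 30, check for mucus clumps, remix and count another load.
3. Record the total slurry volume and any dilution, and express density per square centimetre of skeleton, using foil or wax dipping for area. Incomplete tissue removal is likely to matter more than counting error, especially in Porites, where tissue extends into the skeleton, so strip every fragment the same way.
4. Put the time you save into more colonies. Five or six per group is a reasonable start, and splitting each colony across treatments helps if your design allows it. Average the loads to get one value per fragment, since repeat counts aren't biological replicates.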